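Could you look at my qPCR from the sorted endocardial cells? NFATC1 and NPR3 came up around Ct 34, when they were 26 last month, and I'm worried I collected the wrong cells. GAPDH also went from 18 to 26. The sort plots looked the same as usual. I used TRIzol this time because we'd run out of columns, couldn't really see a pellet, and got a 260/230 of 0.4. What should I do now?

This looks like a poor RNA prep, and nothing here suggests you collected the wrong cells. GAPDH and both markers moved by eight cycles, so the markers still sit eight cycles behind GAPDH, just as they did last month. You have roughly 250-fold less amplifiable material. I wouldn't use this run quantitatively, though, because Cts around 34 are noisy.

Most likely you lost much of the RNA at precipitation, which is easy with small sorted samples and no carrier. Guanidine or phenol carryover may also be inhibiting the reactions. Your 260/230 fits either, since very dilute RNA also gives low ratios, and phenol can inflate the NanoDrop concentration.

To separate them, run GAPDH on the cDNA neat and at 1:10, with last month's cDNA alongside to check the reagents. The dilution should come up about 3.3 cycles later, and a much smaller shift means PCR inhibition. Also measure the RNA with a high-sensitivity Qubit assay. Almost none means it was lost, while plenty of RNA with a normal dilution shift points to failed reverse transcription or degradation.

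If there is RNA, reprecipitate it with 20 µg GlycoBlue, a tenth volume of 3 M sodium acetate and 2.5 to 3 volumes of ethanol, overnight at minus 20°C. Spin cold at full speed for 30 minutes, wash twice with 75% ethanol, dry briefly, dissolve in 10 to 12 µL and remake the cDNA.

If there is next to none, repeat the sort, preferably once you have micro columns again. If it can't wait, sort into TRIzol LS, keeping three volumes of reagent to one of sample, add GlycoBlue before the isopropanol, and wash twice. Spin with the tube hinge facing outwards so you know where the pellet will be, and practise on a similar number of spare unsorted cells before committing another sort.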